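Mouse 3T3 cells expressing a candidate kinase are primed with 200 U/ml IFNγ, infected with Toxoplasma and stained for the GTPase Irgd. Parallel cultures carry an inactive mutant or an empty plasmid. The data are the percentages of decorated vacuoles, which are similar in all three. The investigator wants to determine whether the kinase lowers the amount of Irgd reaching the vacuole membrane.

Consider how a percentage arises. An IFNγ dose d produces a pool of target, T(d). Suppose the kinase can disable at most an amount K, and loading is a function f that rises and then levels off. Control vacuoles carry f(T), while those in kinase cells carry f(T − K), or nothing if K exceeds T.

When T greatly exceeds K, these loads are almost equal. They separate when T approaches K, which calls for weak induction.

Scoring then replaces each load with a yes or no. A vacuole falling from ten times the detection limit to twice that limit loses 80% of its protein without changing category. If some vacuoles never load, the percentage also plateaus below 100. No amount of replication recovers the lost information.

The procedure follows from these two losses.

1. To find where T is limiting, measure Irgd abundance and loading in controls after 24 hours at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml.
2. Take the lowest reliably measurable dose, others on the ascent and the original 200.
3. Compare all three constructs at each, verifying similar Irgd expression so that T is matched.
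4. To estimate f fairly, pick 20–40 vacuoles per condition per experiment in phase contrast. Record background-corrected intensities at constant, unsaturated exposure, and report distributions with the percentages.
5. Compute R = 1 − (mean active intensity / mean control intensity) per dose and experiment, estimating confidence intervals across experiments.
6. Since modification can occur without changing f, assay phosphorylation with a reagent validated in Irgd-deficient cells. Confirm sensitivity with a known partial inhibitor if available.

Masking predicts a positive R that requires catalysis and declines with dose. An R close to zero throughout the ascent argues against inhibition. This capacity model is plausible but unproven, so the useful doses must be found experimentally.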